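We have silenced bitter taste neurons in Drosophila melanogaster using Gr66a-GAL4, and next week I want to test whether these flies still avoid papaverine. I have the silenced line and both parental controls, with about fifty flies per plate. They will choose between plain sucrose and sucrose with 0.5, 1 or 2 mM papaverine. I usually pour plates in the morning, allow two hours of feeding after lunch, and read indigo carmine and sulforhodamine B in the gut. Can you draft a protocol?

The most important decision is to keep papaverine in the red food for every genotype and dose, with no dye swap. Indigo carmine can become harder to see over time when papaverine is present. If the drug were in blue, some flies that ate it would be scored as empty, and some that ate both foods would be scored as red. Your silenced flies could seem to retain an aversion they had lost, and good plates could be rejected for low feeding.

First, prepare the papaverine foods with sulforhodamine B at 0.5 mg/mL and the plain sucrose with indigo carmine at 0.25 mg/mL. Switch their positions from plate to plate.

Second, run all three genotypes on additional plates where both colors contain only sucrose. These reveal any liking for a dye, which the fixed assignment cannot cancel.

Third, set aside food containing each dye with no drug and with 2 mM papaverine. Inspect it at pouring and when the afternoon assay ends. This is worth doing because the loss of blue is only a qualitative observation, and its speed and extent are unknown.

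Fourth, let separate flies feed on each dyed food by itself, and dissect their guts to verify detection. Weak color can also come from eating little, so judge it against the food you set aside.

Fifth, score each test plate and calculate (red − blue)/(red + blue + purple). Values below zero indicate avoidance. Separately, divide the number of colored flies by the total, report that as participation, and accept plates that reach 50%. Then compare the silenced line with both parents at each dose, showing the dye controls alongside.

If you have pilot plates with papaverine in blue, leave them out. Their avoidance is probably inflated, and their participation is only a minimum.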